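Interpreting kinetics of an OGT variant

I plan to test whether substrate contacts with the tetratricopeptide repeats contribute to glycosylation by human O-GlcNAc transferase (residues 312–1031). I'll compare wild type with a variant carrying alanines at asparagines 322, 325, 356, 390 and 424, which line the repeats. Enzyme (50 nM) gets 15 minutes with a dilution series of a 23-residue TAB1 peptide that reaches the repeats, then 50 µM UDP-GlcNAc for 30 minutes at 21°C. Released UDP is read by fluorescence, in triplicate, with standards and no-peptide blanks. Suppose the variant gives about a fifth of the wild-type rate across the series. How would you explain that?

Let's first check whether anything runs out. At a rough 0.1–2 turnovers per minute, 50 nM enzyme makes 0.15–3 µM UDP in 30 minutes, using at most 6% of the donor. Peptide at tens of micromolar also lasts, and none is glycosylated during preincubation. UDP is a potent inhibitor, but it slows the faster enzyme more, so it would shrink our fivefold gap.

Could the variant simply be misfolded? We would need about 80% of it to be inactive. These asparagines face the substrate channel, away from the catalytic site, so that is less likely than lost peptide contacts.

Now we compare binding with turnover. Below saturation, we measure kcat/Km, and weaker binding gives a constant ratio. If only Km rose fivefold, the variant would climb from 20% to 33% at the wild-type Km, and to 60% at five times that. Remaining at 20% on a plateau would mean lower apparent kcat.

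Our likeliest explanation is that the asparagines grip the peptide backbone and help present it productively, contributing roughly 1 kcal/mol overall. The repeats therefore contribute to glycosylation, although the ratio alone cannot separate affinity from positioning. Near-normal activity on a short peptide that cannot reach the repeats would confirm this reading.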